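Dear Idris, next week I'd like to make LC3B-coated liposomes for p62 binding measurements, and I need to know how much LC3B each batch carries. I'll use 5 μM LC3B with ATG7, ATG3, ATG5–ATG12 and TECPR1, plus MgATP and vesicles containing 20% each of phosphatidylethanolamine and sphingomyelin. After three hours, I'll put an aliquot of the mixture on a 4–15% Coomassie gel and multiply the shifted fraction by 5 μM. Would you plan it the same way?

Multiplying the shifted fraction by the input is the usual calculation, but here it would exaggerate your coating. Part of that band is soluble LC3B, formed with ATG7 and ATP, that merely migrates like LC3B-II. You would be crediting the vesicles with p62 binding sites that they don't carry.

Prepare a small parallel reaction without ATG3 for your background. Dropping ATP won't serve, as it abolishes the soluble product along with lipidation.

Take an aliquot of the batch and of this control, with no detergent added, and sediment the vesicles in a TLA100.1 rotor for 15 minutes at 68,000 rpm. Recover the supernatants completely. Make all pellets and supernatants up to the same volume in sample buffer, then run equal volumes.

For each reaction, divide the fast band in the pellet by the combined LC3B signal from both fractions. Subtract the control's fraction from the batch's, and multiply by 5 μM. Use that as the concentration of membrane-attached LC3B in the reaction when you work out your binding dilutions.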